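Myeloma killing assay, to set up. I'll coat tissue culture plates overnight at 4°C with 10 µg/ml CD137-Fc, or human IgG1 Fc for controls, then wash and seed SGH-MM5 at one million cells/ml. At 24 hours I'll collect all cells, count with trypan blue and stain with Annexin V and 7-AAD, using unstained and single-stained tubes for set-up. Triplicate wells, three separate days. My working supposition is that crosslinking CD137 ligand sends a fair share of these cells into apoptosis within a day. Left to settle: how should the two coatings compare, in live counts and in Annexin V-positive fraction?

The straightforward expectation is fewer live cells and a larger Annexin V-positive fraction on CD137-Fc than on Fc alone. Immobilised CD137 clusters its ligand on the cells, which on the working supposition triggers apoptosis within the 24 hours. Collecting all cells keeps both floating and attached ones in the comparison.

One thing that could undo this is the Fc itself, since plate-bound IgG1 Fc can crosslink Fc receptors and myeloma cells may carry FcγRIIB. However, both coatings present Fc, so any effect on survival should be largely shared. Equal masses give somewhat more Fc on the control plate, but to hide the result, that excess would have to kill about as many cells as CD137 does. To mimic it, the excess would have to rescue a similar share. Nothing suggests that a line which grows without Fc would be so sensitive to a modest difference in its density. Fc alone is the appropriate baseline.

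The original expectation holds. Fc control wells should remain mostly viable, at or above the seeded million cells/ml, with background Annexin V staining. CD137-Fc wells should have lower live counts and clearly more Annexin V-positive cells, both 7-AAD-negative (early apoptotic) and 7-AAD-positive (late apoptotic or dead). Trypan blue may understate the killing because early apoptotic cells still exclude it. Comparing the triplicate means, paired by day, should show the same direction in all three runs.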